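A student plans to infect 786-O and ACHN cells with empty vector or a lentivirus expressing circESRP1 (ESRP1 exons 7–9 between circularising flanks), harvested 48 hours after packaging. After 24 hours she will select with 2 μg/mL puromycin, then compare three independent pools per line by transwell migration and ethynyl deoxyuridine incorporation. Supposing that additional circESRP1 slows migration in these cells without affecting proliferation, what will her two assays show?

The expected result is fewer circESRP1 cells crossing the transwell membrane, with no change in ethynyl deoxyuridine (EdU) incorporation.

Could selection blur this? Surviving uninfected cells would dilute the effect, and drug stress might itself slow migration. However, 24 hours is normally enough for resistance to begin appearing, and 2 μg/mL is an ordinary dose that should clear uninfected cells over several days. Empty-vector pools undergo the same infection and selection, so any lingering stress is shared.

The expectation therefore holds. In both 786-O and ACHN, the circESRP1 pools should yield fewer migrated cells and a similar EdU-positive fraction to controls, indicating reduced motility with unchanged proliferation.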